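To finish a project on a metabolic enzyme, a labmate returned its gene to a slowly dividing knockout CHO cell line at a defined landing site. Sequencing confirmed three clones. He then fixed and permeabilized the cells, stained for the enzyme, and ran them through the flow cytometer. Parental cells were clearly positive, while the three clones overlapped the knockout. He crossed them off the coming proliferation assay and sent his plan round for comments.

A cytometer records specific staining on top of autofluorescence and nonspecific antibody binding, so cells with a little enzyme can look identical to cells with none. That little can still be enough for normal division. Bright parental cells prove only that parental amounts are detectable. He should put all three clones back on the schedule, tentatively expecting near-parental growth, and count cells alongside the parent and knockout in at least three independent runs. Since nobody knows how little of this enzyme suffices, those counts must settle rescue. Staining should be reported separately.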